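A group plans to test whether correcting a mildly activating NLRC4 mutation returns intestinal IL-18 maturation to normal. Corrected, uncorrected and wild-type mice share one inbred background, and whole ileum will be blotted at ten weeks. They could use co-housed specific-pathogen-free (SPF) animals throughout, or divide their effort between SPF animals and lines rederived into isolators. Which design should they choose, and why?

Model answer: Cage-to-cage differences in flora are the obvious worry with SPF mice, but co-housing largely deals with those.

The deeper issue is that every group receives another input to the measured pathway. Where the environment keeps an output high, adding or withdrawing one contributor changes little. Thus a protein given two neighbouring cysteines for chemical locking may behave as locked without any crosslinker, probably through a spontaneous disulfide, so omitting the reagent fails to provide an unlocked control.

Likewise, correcting the mutation leaves commensal induction of IL-18 intact. All three genotypes will probably look similar, and a successful repair would be indistinguishable from a failed one.

They should choose the second design. In germ-free intestine, wild-type IL-18 is nearly absent while mutation-driven IL-18 can persist, giving a difference for the repair to abolish. They should verify sterility, assay both housing conditions together, and keep the SPF animals to catch any microbe-dependent phenotype. Rescue can be claimed only if uncorrected mice show more cleaved IL-18 than wild types and corrected mice fall to the wild-type level.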